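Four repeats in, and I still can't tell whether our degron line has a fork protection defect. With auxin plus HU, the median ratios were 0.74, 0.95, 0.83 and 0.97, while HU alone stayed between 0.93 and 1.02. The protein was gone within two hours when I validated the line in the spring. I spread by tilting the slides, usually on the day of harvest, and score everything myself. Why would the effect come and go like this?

My first suspect is uneven depletion between experiments. Your HU-only ratios are steady, so the variation seems to follow the auxin, and the spring validation doesn't tell you what happened in these runs.

- The auxin may be losing activity. IAA deteriorates with light and storage in solution, so use fresh stock, typically at 500 µM. Pretreat for at least two hours and keep it in both labels, the washes and the HU.
- The line may have drifted. Cells that silence TIR1 retain the protein and dilute the effect. Check whether the weak runs used older cultures, then thaw an early vial and reselect or reclone.
- Spreading or scoring may be blurring a modest effect. Have someone code the slides from the 0.74 and 0.97 runs, and rescore at least 200 fibres across several areas. If the medians converge, the problem is sampling or scoring.

Before doing more fibres, compare old and fresh auxin on current and early cells. Use immunofluorescence or flow if possible, because a blot can't distinguish partial depletion from a resistant subpopulation.

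Then run three blinded repeats, each with a parallel depletion check and a positive control such as BRCA2 knockdown, deciding beforehand what counts as adequate depletion. If the protein is gone, the control works and ratios stay near 0.95, there is probably no substantial defect under these conditions.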